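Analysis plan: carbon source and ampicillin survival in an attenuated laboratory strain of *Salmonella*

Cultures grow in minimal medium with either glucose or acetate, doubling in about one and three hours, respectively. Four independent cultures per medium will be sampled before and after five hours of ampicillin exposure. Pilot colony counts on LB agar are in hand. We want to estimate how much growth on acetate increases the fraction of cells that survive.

The obvious analysis would compare surviving fractions calculated from LB colonies. However, wall-damaged survivors that would recover in their own liquid medium can die on rich agar. Fast-growing cultures may be undercounted by tens of times while slow ones are barely affected, so the error would inflate the apparent benefit of acetate. Our primary measure will therefore be the most probable number (MPN) in liquid.

1. We will wash each sample and restore its original volume in its own glucose or acetate medium, without ampicillin.
2. We will prepare eight tenfold dilution series in that same medium, transferring 50 µL into 450 µL and diluting far enough that the final wells stay sterile.
3. We will incubate at the growth temperature, limiting evaporation, until no new wells become turbid. Lag plus about 28 doublings requires roughly four days in acetate.
4. We will solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ for λ, the viable cells per mL. At dilution i, pᵢ of nᵢ wells are positive, and each retains vᵢ mL of original sample.
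5. We will divide each treated MPN by its pretreatment MPN, then compare log survival between media across independent cultures. Each log₁₀ MPN has a standard error near 0.58/√8, or 0.2.
6. We will plate the same suspensions on LB and calculate MPN-to-colony ratios separately for each medium. These should be near one before treatment, and a rise afterward will indicate missed survivors. Plate counts will be accepted only where the methods agree.

Evidence on the size of this bias is thin, so we will measure it in our strain and borrow no correction factor. Where possible, we will confirm recovery by imaging regrowth after washout. Higher survival on acetate will not be taken as evidence of dormancy.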